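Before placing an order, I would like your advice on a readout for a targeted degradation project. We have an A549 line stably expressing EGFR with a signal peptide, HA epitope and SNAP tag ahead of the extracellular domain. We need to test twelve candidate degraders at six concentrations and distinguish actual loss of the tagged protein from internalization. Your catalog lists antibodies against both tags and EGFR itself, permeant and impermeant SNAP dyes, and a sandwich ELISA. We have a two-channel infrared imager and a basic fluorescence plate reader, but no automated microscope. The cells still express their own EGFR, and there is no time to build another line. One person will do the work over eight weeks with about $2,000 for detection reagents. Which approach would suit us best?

I would use an anti-tag In-Cell Western on your infrared imager, with matched permeabilized and unpermeabilized 96-well plates. Either tag distinguishes your construct from endogenous EGFR. Internalization lowers only the surface signal, whereas degradation also lowers the total.

Order small vials of anti-SNAP and monoclonal anti-HA validated for immunofluorescence, matching 800 nm secondaries, a 700 nm cell stain for normalization, and blocker, which should fit your budget. Fix in 4% formaldehyde for 15 minutes, then permeabilize one set with 0.1% Triton X-100. Duplicates and controls take about four plates per time point, making three independent runs manageable.

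First, blot identical lysates with both antibodies. With HA just after a signal peptide, anti-HA can miss the mature, glycosylated receptor you want to degrade. Your construct may be unaffected, but use anti-HA only if the band patterns match, and otherwise use anti-SNAP.

Spend the rest of the first week titrating antibody (1:250 to 1:2,000), using parental A549 for background and 100 ng/mL EGF as an internalization control. Try 6 and 24 hours for degradation. If fixation exposes internal receptor, stain the surface tag on live cells on ice instead.

Confirm hits by western with your chosen tag antibody and an antibody to the EGFR intracellular domain, since tag cleavage or shedding can mimic degradation. Rescue by bafilomycin or MG132 adds support.

SNAP dyes are better for follow-up pulse-chase kinetics, ideally read on gels, because fluorescence can persist after the protein is degraded. The ELISA is a fallback for weak signal, but only if one of its antibodies recognizes a tag on the mature receptor.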